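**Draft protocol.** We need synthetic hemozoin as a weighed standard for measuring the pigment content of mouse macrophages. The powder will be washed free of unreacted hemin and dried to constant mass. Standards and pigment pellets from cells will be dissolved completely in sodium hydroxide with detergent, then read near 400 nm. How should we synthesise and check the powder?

**Comments.** Retained water could spoil a weighed standard, but drying to constant mass answers that. A synthetic particle is also representing a natural one by weight, which can mislead whenever the response depends on particle form. Hastily precipitated hemozoin nanocrystals, for example, roughly triple IFNγ-induced nitric oxide in a mouse macrophage line, where parasite-sized crystals double it, probably owing to surface area. Activity assays therefore need size checks and a comparison with natural pigment, which can be stronger than synthetic.

That difference requires intact crystals meeting living cells. Your standards will be dissolved, and a milligram releases the same heme whatever its former dimensions. Ordinary preparation will do.

1. Precipitate β-hematin from alkaline hemin by the usual acid and heat treatment.
2. Wash and dry it as planned.
3. Confirm the infrared bands at 1663 and 1210 cm⁻¹.
4. Weigh, dissolve and dilute it for the standard curve.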